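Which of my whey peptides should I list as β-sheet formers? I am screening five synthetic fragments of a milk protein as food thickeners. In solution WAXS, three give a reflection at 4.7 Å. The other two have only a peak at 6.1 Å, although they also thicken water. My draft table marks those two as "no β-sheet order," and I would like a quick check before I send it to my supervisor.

Change those two entries to "different packing, β-sheets not excluded." A peptide can form β-sheet fibrils and still give no 4.7 Å reflection in solution, so your table could discard two perfectly good candidates. One proposed explanation is an oblique lattice that preserves the strand separation without diffracting at that spacing. Your 6.1 Å peak could come from sheets lying on one another. The textbook 8–12 Å range is not a strict limit.

Fill in the column from infrared data instead. Exchange out any trifluoroacetate, prepare the fragments in D₂O, and keep the concentration, acidity, counterion and aging time the same as for WAXS. Look for an intense, narrow amide I band around 1620 cm⁻¹. Follow that with cryo-EM and small-angle scattering to see whether there are fibrils.

A fragment with both the band and fibrils belongs on your list. If the band is missing, consider other conformations, because 6.1 Å alone proves nothing about sheets. The stacking interpretation comes from few peptide families, and testing yours would take aligned-sample diffraction.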